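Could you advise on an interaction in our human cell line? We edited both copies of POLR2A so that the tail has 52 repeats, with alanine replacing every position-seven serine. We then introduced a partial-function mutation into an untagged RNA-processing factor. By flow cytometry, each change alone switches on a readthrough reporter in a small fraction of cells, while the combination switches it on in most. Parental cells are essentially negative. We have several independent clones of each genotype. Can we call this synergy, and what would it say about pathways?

You can test for synergy with the clones you have. My first check with tail mutants is the repeat count, since a truncated scaffold adds a genetic change that can create synergy between members of one pathway. Your 52 repeats are the normal human complement, so that concern does not apply.

Start by measuring the positive fraction for all four genotypes side by side, using the same gate. With single-mutant fractions a and b, calculate a + b − ab for independent effects. Epistasis would instead put the combination near the larger of a and b. Estimate uncertainty across independent clones, because thousands of cells from one clone are not thousands of biological replicates.

If the combination clearly exceeds the independent prediction, call it synergy. Then confirm it with another readout, such as readthrough at an endogenous gene.

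In the paper, say that the result makes separate contributions plausible. Stop short of claiming proof, since your processing factor retains some activity, and two partial defects in one pathway can also reinforce each other.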